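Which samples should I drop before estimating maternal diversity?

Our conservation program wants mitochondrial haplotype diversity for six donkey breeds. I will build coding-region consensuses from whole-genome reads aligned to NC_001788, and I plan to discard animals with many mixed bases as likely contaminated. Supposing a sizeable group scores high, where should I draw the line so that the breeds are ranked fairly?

Remap each donkey to a reference from its own mitochondrial clade before drawing any line. NC_001788 is Clade B, and Clade A reads show far more mixed sites on it than on a Clade A sequence. Your filter would preferentially discard good Clade A animals, distorting diversity in the breeds that carry them.

Use your initial consensuses (minimum base quality 20, minimum depth 5) to build a coding-region tree and assign clades. Then realign Clade A to MK982180. In both passes, exclude duplicates and quality-failed reads, and use properly paired primary alignments with mapping quality above 30. Rebuild the consensuses and count sites where the minor base reaches 0.15. Expect many fewer mixed calls in the remapped animals, along with fewer gaps.

Individual samples can remain high, and the boxplot upper whisker is a workable cutoff for them. Calculate it for mixed and for missing sites after remapping, separately by clade if they differ, drop animals above either limit, and rank the breeds on the remaining consensuses.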